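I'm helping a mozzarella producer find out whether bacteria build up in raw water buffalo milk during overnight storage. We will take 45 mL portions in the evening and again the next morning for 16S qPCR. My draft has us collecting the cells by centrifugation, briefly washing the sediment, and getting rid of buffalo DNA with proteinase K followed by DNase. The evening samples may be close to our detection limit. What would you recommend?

Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into every portion before any centrifugation. This keeps casein from compacting into a curd around the bacteria. Rinsing the sediment with EDTA afterward sounds equivalent, but in cow's milk depleted your way it yields about three to four times less signal, which matters near a detection limit.

That figure is provisional and may differ for buffalo, so compare early and late addition on replicates from one batch. Then prepare evening and morning samples alike, since switching could imitate growth.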